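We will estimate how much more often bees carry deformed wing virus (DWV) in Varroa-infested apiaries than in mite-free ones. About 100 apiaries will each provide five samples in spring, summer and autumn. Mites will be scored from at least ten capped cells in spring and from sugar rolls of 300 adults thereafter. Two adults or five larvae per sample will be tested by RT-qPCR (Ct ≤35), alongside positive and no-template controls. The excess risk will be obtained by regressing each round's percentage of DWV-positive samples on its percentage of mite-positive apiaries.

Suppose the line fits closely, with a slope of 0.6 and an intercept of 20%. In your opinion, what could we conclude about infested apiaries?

The tempting calculation reads the line at its ends. With no apiaries infested, 20% of samples would be positive, and with all infested, 80% would be, suggesting an excess of 60 percentage points, or a fourfold risk. That calculation requires the positivity within infested and mite-free apiaries each to stay constant between rounds, so that only the mixture changes.

Here, however, the points are seasons. Mites generally build up from spring to autumn, while DWV detection can also change with colony age structure, other transmission routes and drifting or robbing bees. Mite loads also rise within apiaries already classed as infested. Suppose that 20%, 50% and 80% of apiaries are infested in successive rounds, and that DWV positivity is 32%, 50% and 68% in both kinds of apiary alike. The result is exactly the stated line, with no excess risk in any season. Seasonal effects could therefore supply the entire slope, and a close fit through three points offers little protection.

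The change in mite scoring adds to the problem. If 5% of cells were infested, ten cells would miss the mites about 60% of the time, whereas a roll of 300 adults is far more sensitive at a comparable infestation rate. Some of the apparent rise in infestation could thus come from the method, distorting both slope and intercept.

The supported conclusion is only that rounds with more detected infestation also had more DWV-positive samples. Infested apiaries probably do carry more DWV, since Varroa transmits it, but this regression cannot say how much more. The planned sampling can address that if each apiary's virus results are linked to its own mite status and the two groups are compared within each round, accounting for repeated samples per apiary and for adults versus larvae. Using sugar rolls in spring too would make the rounds more comparable.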